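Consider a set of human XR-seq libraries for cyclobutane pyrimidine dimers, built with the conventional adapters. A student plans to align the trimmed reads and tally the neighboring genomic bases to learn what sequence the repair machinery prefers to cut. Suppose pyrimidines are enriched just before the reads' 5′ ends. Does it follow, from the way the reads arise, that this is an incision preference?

Each fragment is excised, joined to adapters, amplified, sequenced and trimmed. Insert bases mistaken for the 3′ adapter would be lost, which probably explains why short reads so often precede genomic copies of its first three bases. Hence 3′ analyses discard all reads with that flank.

Such shortening leaves the 5′ end unmoved, and the student's motif lies there. This pyrimidine preference also doesn't resemble the 5′ primer, holds across lesion distances and survives that filter. Tally the bases as planned and interpret the enrichment as a 5′ incision preference.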